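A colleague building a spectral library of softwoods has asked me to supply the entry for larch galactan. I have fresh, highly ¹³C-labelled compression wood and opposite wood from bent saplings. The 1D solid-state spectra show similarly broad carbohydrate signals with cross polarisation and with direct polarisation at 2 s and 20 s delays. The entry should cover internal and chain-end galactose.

I must subtract opposite-wood slices from compression-wood slices at galactose C4: 78.5 ppm for 4-linked residues and 69.5 ppm for ends. They'll come from matched cross-polarisation proton-driven spin diffusion spectra, with 30 ms mixing to show mainly single residues. I'll scale on cellulose at 89 ppm.

Those broad lines suggest rather immobile, disordered galactan despite the wood's freshness, so mobility selection and INADEQUATE would resolve little. Since the approach comes from pine, I'll check that my larch differences show complete galactose patterns whose positions withstand changes in scaling.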